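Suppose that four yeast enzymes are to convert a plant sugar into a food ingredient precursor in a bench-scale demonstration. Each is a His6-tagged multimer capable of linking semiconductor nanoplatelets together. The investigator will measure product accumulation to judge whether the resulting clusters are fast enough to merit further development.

A verdict based on premixed enzymes alone could undersell the catalyst. With E. coli glycolytic enzymes on nanoplatelets, flux is highest after addition in pathway order, lower after premixing and lowest after reverse addition. Laboratories differ in their results, and a yeast cascade needs its own check. Begin with buffered platelets and gently mix in each enzyme in reaction sequence, 10 minutes apart. Make three independent batches alongside three premixed controls, matching amounts and final incubation. Adopt ordered addition if it wins by more than the batch-to-batch variation.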